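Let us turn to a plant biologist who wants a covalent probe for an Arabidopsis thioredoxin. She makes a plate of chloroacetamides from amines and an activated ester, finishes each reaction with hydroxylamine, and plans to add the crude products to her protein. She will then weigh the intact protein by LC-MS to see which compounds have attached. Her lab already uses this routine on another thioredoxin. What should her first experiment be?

She should check that her protein remains detectable, because hydroxylamine can destroy a target's signal even when its relatives cope. Nobody knows how often. She incubates it under full assay conditions with DMSO, hydroxylamine, and quenched and unquenched amine-free mixtures, then compares absolute intensities and adducts. If the signal survives, she quenches. If it falls, she skips the quench, provided the unquenched blank leaves the protein mostly unmodified. Otherwise, she uses less ester or purifies. Her screen includes reagent-only wells, discards multiple labellers, and ends by confirming hits as purified compounds.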